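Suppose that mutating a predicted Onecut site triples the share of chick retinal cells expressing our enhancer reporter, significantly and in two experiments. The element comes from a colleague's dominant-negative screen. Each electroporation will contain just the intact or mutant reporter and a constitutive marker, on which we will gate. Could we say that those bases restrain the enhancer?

Differences in delivery would be the first objection, but your marker gate addresses that.

A modest rise between two conditions can mislead when one condition changes the cells broadly, lifting many readouts together. An Onecut1 repressor fusion can do this, raising unrelated enhancers two- to fourfold, so its hits must clearly outdo an enhancer from another cell type.

Whatever the mechanism, that background requires the fusion to be present, and neither of your mixes contains it. Your conditions differ only in a few bases of the reporter.

Compare mutant with intact directly, as planned, and report the fold change with its confidence interval. You could conclude that the mutation increases reporter activity, supporting a restraining role for that site, although it would not identify the protein responsible.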